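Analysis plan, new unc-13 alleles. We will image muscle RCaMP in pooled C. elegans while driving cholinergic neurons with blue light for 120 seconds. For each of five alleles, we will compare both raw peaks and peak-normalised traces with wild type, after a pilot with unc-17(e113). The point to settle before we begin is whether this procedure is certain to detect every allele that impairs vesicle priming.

Detection is not guaranteed. Severe loading or priming defects can leave the peak normal and show up as an earlier decline, which justifies both comparisons. However, the priming mutant unc-18(e234) lacks that decline, and its presence in unc-13(e1091) need not extend to our alleles. We will proceed once the pilot shows unc-17(e113) reproducibly separating from wild-type scatter in ΔF(t)/ΔF(peak). Alleles that differ on either measure will be flagged. Those matching wild type on both will be recorded as unresolved and sent for patch-clamp recording.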